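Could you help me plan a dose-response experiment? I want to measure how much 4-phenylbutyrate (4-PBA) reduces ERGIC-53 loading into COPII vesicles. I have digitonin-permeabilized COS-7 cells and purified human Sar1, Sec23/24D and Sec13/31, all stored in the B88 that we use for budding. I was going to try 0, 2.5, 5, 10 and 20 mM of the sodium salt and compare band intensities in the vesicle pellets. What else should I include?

The most important change is to replace your B88, including the B88 in your protein stocks. It contains roughly 150 mM acetate, which binds the arginine cluster that the Sec24 B site uses to recognize carboxylates on cargo and 4-PBA. It supports routine budding, but here it exceeds every dose of a weakly binding drug. You risk a low starting signal and an understated response.

**Prepare everything in chloride.** Make a tenfold stock of 200 mM HEPES at pH 7.2, 1.1 M KCl and 20 mM MgCl2, and dilute it for the reactions. Your permeabilized cells should not need sorbitol. Exchange all three protein preparations into chloride buffer, and use it for the last cell wash and resuspension. Add NaCl so that drug plus added NaCl totals 20 mM in every tube.

**Run the series.** Each 100 µL reaction needs cells equivalent to 25 µg protein, 0.2 mM GTP, 1 mM ATP and an ATP-regenerating system. Begin with 2 µg Sar1, 2 µg Sec23/24D and 4 µg Sec13/31. Collect vesicles after just 10 minutes at 37°C, because longer incubations invite post-ER contamination.

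**Add controls.** Substitute Sec24D L750W in one reaction to mark full inhibition, and omit the coat from another. Probe ribophorin I for membrane damage. Avoid calnexin, BiP, GRP94 and ERp57 for this purpose, as they enter vesicles more readily when the site is blocked.

**Separate sorting from yield.** Inhibition also lowers vesicle numbers. At each dose, calculate treated/control ratios for syntaxin 5, membrin, Erv46 and Rer1, check that they agree, and divide the ERGIC-53 ratio by their mean. A reduction of about half at 10 mM is a reasonable expectation from CHO cells, but COS-7 may differ.

**Test the buffer effect.** Acetate's affinity for the site is not established. To learn what it costs you, run 0 and 10 mM drug in both anions at matched ionic strength.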